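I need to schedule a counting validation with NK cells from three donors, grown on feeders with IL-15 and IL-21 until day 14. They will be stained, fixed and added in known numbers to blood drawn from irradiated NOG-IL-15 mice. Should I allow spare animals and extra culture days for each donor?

Cells going straight from stimulation into an assay give me pause, since a physiological state can outlive its trigger. Injected into such mice, these NK cells can cause acute, donor-dependent weight loss, probably from continuing activation. Two to four days without cytokines can prevent it, although findings differ among labs, and anyone doing transfers should check.

That reaction, however, requires living cells inside a living recipient. Mine will be fixed, and will meet only blood in a tube. They cannot secrete anything, and no mouse is exposed to them.

I'll therefore harvest on day 14 as usual, add no culture days, and book just enough mice to supply blood for the dilution series.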